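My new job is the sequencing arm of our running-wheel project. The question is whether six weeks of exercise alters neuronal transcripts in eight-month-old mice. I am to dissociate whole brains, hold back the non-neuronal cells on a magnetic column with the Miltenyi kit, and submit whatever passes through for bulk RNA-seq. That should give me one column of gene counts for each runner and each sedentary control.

What will actually be in my tube? Anything the column misses gets called a neuron. Some labs reach 90% purity, while others retain plenty of endothelial cells or oligodendrocytes. If my runners' samples carried more vessel cells, I would report vascular genes as a neuronal response.

So I need a practice brain, with some suspension saved before sorting. I'll assay both portions by RT-qPCR for Map2, Cldn5, Pecam1, Olig2, Kcnj8, Aif1 and Gfap. Each non-neuronal Ct minus the Map2 Ct should climb steeply after sorting. That tells me about enrichment, so I won't quote a percentage purity.

Lingering Olig2 means an anti-O4 bead depletion ahead of the cocktail. Lingering Cldn5 and Pecam1 mean trying 10 µL of CD31 beads alongside the anti-biotin beads. How much that helps is unsettled, so I'd compare treated and untreated halves for marker signal and recovery. A clean panel means leaving the kit alone.

I'll also count cells and quantify RNA before booking libraries. If every sample will comfortably supply 100 ng of good RNA, I'll order standard ones. Otherwise, runners and controls all get the same low-input preparation.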